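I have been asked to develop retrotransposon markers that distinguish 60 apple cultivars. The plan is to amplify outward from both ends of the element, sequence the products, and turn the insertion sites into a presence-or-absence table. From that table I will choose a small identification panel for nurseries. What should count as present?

A false absence could become a false marker. In maize Mutator libraries, requiring both junctions loses about a quarter of sites, and abundance varies several hundredfold between insertions, although the same insertion detected in two pools usually agrees within twofold. Apple need not match, so I'll measure end bias first. I'll prepare two libraries per cultivar from opposite shoots and provisionally accept either end appearing in both. Then I'll test about 20 weak or one-ended calls against 20 strong, two-ended ones by locus-specific PCR, on several trees each. If they confirm comparably, they count as present when I choose the panel.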